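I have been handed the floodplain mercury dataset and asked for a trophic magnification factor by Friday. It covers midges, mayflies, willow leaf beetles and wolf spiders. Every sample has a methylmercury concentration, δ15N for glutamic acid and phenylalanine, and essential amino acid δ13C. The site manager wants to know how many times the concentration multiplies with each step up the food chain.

The factor comes from a slope against trophic position (TP), and spiders will anchor the upper end, so their placement matters most. An ordinary consumer adds about 7.6‰ to D, the δ15N of glutamic acid minus that of phenylalanine. A spider seems to add only about 1.9‰. If I used one equation throughout, the spiders would slide down about 0.75 levels while the insects stayed put, which would probably exaggerate magnification.

1. I need each sample's algal share of protein, f, from the carbon data. Any leaf litter eaten by aquatic insects counts as terrestrial. Missing f by 0.1 moves TP by about 0.15.
2. I set the producer baseline for algae and C3 plants to β = 3.4f − 8.4(1 − f).
3. Insects get TP = 1 + (D − β)/7.64. I won't tune β to put them at 2, since omnivory and microbes can add real steps.
4. Spiders get TP = 2 + (D − β − 1.89)/7.64. This removes their small increment and credits them a whole level. Dividing everything by 1.9 would inflate the ordinary steps below them.
5. The 1.89 is thinly supported, so I compare spiders with the lowest prey in each channel, whether algae, living plants or litter. The gap in D is a noisy ceiling on their enrichment, and a gap well below 7.6‰ argues against the usual value. Spiders should also land about one level above their diet-weighted prey.
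6. I regress log10 methylmercury on TP and report 10 raised to the slope.
7. I repeat the calculation with random draws of f, the measurements and the constants. The standard deviations are 1.39‰ on 1.89, 0.6‰ on 7.64, 0.9‰ on 3.4 and 1.6‰ on −8.4.

My report should add that wolf spiders sometimes eat each other, and that those extra steps remain undercounted.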